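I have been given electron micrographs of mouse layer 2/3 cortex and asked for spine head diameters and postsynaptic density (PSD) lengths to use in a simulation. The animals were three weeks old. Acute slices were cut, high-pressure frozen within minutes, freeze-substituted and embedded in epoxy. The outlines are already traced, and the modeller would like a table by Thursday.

Do these heads need scaling up? That would be a concern after aldehyde immersion and conventional dehydration, which can shrink heads while sparing PSDs. Findings on that vary, so I would check such tissue against a frozen sample. But these slices were frozen and freeze-substituted, which makes them the reference preparation already. Enlarging the heads would only introduce error.

I will convert pixels to nanometres and tabulate both structures as measured. The table will state the preparation and note that slices only approximate the living brain.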